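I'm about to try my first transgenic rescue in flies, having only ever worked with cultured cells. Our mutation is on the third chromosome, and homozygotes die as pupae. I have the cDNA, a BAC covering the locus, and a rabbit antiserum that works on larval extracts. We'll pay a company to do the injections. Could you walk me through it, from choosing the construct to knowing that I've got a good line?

I'd use a genomic construct, since native regulation usually gives the right level, timing and isoforms.

1. Subclone or recombineer the gene from the BAC into an attB vector carrying mini-white, including roughly 5 kb upstream and 2 kb downstream. Avoid intact neighboring genes. Use pattB for small fragments or P[acman] for large ones.
2. Sequence it and order phiC31 injection into a second-chromosome site such as attP40 or VK37, so it segregates independently of your mutation.
3. Have the company identify transformants by eye color and balance two or three over CyO. Confirm integration by PCR.
4. Using a double-balancer stock, build transgene/CyO; mutation/TM6B flies. Collect virgin females for each cross and allow 10 to 12 days per generation at 25°C.
5. Intercross and score at least 200 offspring, alongside a cross without the transgene. TM6B carries Tubby and Humeral, so homozygous mutants lack both markers. Full rescue makes them about a third of adults.
6. Blot non-Tubby larvae with and without the transgene beside wild type.

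A good line gives fertile adults near that ratio, with roughly normal protein. Allow four to five months.

If protein returns but flies still die, test the mutation over a deficiency, since the chromosome may carry a second lethal. Use UAS-cDNA with GAL4 if the locus is unwieldy or you want tissue-specific rescue.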